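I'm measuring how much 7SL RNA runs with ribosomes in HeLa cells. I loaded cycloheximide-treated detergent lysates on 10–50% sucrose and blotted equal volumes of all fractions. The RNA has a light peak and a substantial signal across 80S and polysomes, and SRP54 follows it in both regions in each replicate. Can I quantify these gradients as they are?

SRP54 stays with the RNA, including in the ribosomal fractions, so your complex survives the native gradient. Strong formaldehyde fixation is useful when a labile RNA separates from its partners during lysis or centrifugation and looks falsely free. Your blots show no such separation, so go ahead as planned. Subtract background, sum the 7SL signal in the 80S and polysome fractions, and divide by its total across the gradient. Calculate this separately for each replicate, then report the mean and spread as the share comigrating with ribosomes under your conditions.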